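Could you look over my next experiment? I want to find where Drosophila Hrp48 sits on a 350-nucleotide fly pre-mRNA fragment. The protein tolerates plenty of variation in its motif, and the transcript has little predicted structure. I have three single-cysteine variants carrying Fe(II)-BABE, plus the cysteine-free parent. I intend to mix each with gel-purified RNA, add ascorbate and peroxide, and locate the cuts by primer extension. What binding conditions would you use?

Include 9% (v/v) splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate. On bare RNA, Hrp48 can bind and cut at many weak sites. Extract proteins probably cover these, which can help more than radical scavenging hurts. Keep the conjugate about tenfold above the RNA, trying 0.9 and 1.2 µM against 0.1 µM. Compare normalized bands with those from mock-conjugated cysteine-free protein in identical extract. Support for this is thin and may not extend to flies, so titrate with and without extract and keep whichever gives the highest reproducible ratios.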